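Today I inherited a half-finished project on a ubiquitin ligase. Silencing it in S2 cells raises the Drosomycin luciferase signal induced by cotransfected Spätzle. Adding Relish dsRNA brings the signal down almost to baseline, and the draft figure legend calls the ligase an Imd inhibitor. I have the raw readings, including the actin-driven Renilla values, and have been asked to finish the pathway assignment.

Co-silence the ligase with MyD88 and, separately, with Imd before assigning it. That is my first job, because the Relish result cannot separate the pathways. In these cells, Spätzle-driven Drosomycin activity depends on Relish alongside Dorsal, even though PGRP-LC, Imd, Tab2 and Kenny are dispensable. A Toll inhibitor could give exactly the figure I was handed.

Not every lab finds this dependence, so I'll test single knockdowns of all those genes, plus MyD88 and Dif, beside the doubles. About two days after cotransfection, I'll divide firefly by Renilla, divide that by the induced GFP dsRNA ratio and multiply by 100. GFP wells without Spätzle give me the floor. I'll verify the Imd-side dsRNAs on an Attacin A reporter given heat-killed E. coli for four hours.

If MyD88 silencing removes the increase and a working Imd dsRNA leaves it, I'll write that the effect requires Toll signalling. I won't place the ligase above MyD88, since a downstream inhibitor could behave identically. Confirmation will need several target genes in infected and uninfected flies.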